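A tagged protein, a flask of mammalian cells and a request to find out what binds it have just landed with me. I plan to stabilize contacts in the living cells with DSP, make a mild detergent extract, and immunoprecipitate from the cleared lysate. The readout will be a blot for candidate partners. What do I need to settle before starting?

Most people would reach for 0.5–1 mM DSP and discard the pellet unseen. Yet in a human cell line, those doses pellet most of an N-terminal FMRP fragment, which stays largely soluble at 10 µM. My bait might likewise never reach the beads.

I'll therefore blot it in both supernatant and pellet after no DSP, 10 µM and 1 mM. Pelleting without DSP would mean changing my lysis. Otherwise, I'll keep 1 mM if the bait stays soluble, or titrate down until it does.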